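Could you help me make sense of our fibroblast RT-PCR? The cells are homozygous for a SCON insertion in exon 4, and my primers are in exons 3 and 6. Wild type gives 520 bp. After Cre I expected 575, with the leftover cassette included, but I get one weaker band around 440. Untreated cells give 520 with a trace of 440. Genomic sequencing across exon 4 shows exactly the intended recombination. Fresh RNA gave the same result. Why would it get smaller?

Most likely the cassette's donor is splicing straight to exon 5. Cre removes SCON's branch point but leaves its strong donor, which can pair with the next working acceptor. You then lose both the 55 bp remnant and the rest of exon 4, giving 440 bp if about 80 bp of that exon lies downstream of the insertion. The DNA would still look exactly as intended.

Outcomes vary between alleles, so check that length, then gel-purify and Sanger sequence the 440 band. The junction will distinguish the possibilities:

- Exon 4 joined to exon 5 exactly at the insertion point confirms it. A junction elsewhere within an exon suggests a cryptic splice site.
- Exon 3 joined to exon 5 means the whole exon is skipped. SCON splits it into two small pieces, which can be harder to recognize, but exon 4 would have to be about 80 bp, unusually short for a SCON site.

The trace in untreated cells suggests that the same splice already happens a little without Cre. Look for it in wild type too, in case it is a natural minor isoform. Measure intact message by qPCR across the normal exon 4 to 5 junction, since distant assays also count the shortened transcript.

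The 575 product may never be made, or its stop codons may trigger nonsense-mediated decay. Decay of a frameshifted 440 product would also explain its weakness. Treat Cre-exposed cells with cycloheximide at 100 µg/ml for four to six hours, alongside a vehicle control. If 575 appears or 440 strengthens, that transcript is being made and degraded.

What matters for your knockout is the reading frame, and a gel cannot distinguish a loss of 80 bases from 81. A frameshift with an early stop probably still gives you a null. With the cassette's stops spliced out, an in-frame deletion could leave a partly functional protein only about 3 kDa smaller, which is easy to mistake for wild type. Blot with an antibody recognizing a region downstream of exon 4, including wild-type and untreated cells to check baseline levels.

If protein is normal before Cre and absent afterwards, carry on. If a shortened protein persists, test its function or move SCON to a site where losing the exon's downstream portion shifts the frame and creates an early stop.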